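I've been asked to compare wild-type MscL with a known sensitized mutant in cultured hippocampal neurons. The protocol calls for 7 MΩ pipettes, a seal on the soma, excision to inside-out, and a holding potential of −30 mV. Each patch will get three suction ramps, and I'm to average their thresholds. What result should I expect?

With so few ramps, I'll be relying on a specimen's earliest responses to force. That can mislead if a supporting structure takes the strain initially and yields later. On an intact neuron, the cytoskeleton probably does this: early ramps often give partial MscL responses with similar thresholds across variants, and the difference only emerges with repeated suction.

For that to happen here, the patch would need to retain the cell's support. But mine will be pulled off before the first ramp. Excision reduces cytoskeletal support, and gives thresholds close to those of the full responses in attached patches. I'll already be recording in the configuration used to check for this problem.

I therefore expect the mutant to open at clearly lower suction than wild type. I'll run the three ramps as written, read the pressure at the first evoked current, and compare the averages with cells as replicates.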